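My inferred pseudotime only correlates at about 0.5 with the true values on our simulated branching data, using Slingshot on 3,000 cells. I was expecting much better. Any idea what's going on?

My first suspicion is the comparison itself. Slingshot returns a separate pseudotime for each lineage, measured as distance along its curve, while simulators often count steps. In Splatter, for example, Step restarts on each path, so you have to add the lengths of the ancestral paths to get time from the root. Use that cumulative truth, match cells by ID, and calculate Spearman correlation within each matched lineage, using only the cells that belong to it.

The quickest diagnostic is to plot inferred against true pseudotime, one panel per lineage, colored by true branch. Tight but offset lines point to scoring. A V shape or reversed segment suggests a wrong root, a whole branch out of place suggests a wrong tree, and a broad cloud suggests a poor embedding or weak signal.

The root is the next most likely cause, because Slingshot doesn't know where your process begins unless you tell it. Set start.clus to the cluster containing the earliest cells. For a wrong tree, inspect slingLineages and recluster so that every segment has at least one cluster and none spans two sister branches. Something like 8 to 15 clusters is a reasonable start for a few forks, and end.clus can fix known tips.

For a cloud, color the PCA by true time and by total counts. If depth dominates, check that PCA received log-normalized values. Fit on about 5 to 10 PCs from 1,000 to 2,000 variable genes, since two dimensions can overlap branches and UMAP distorts distances.

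If it's still poor, give Slingshot the true branch labels as clusters, purely as a diagnostic. A big improvement implicates your clustering. Otherwise, try diffusion pseudotime from the same root, and if that works, give Slingshot diffusion components. If both stay near 0.5, simulate again with stronger expression changes and less dropout. A jump in accuracy would mean the original data held little recoverable ordering. If you used Splatter paths with many forks, also look for late branches folding back near earlier ones, which invites false connections. If that overlap persists with more PCs, try fewer forks or another simulator such as PROSSTT.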